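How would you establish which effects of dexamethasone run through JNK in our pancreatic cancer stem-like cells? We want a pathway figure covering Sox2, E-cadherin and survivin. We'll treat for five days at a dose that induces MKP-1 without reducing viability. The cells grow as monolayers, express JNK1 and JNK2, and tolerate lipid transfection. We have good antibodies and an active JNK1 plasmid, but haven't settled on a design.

Falling survivin often prompts worries about toxicity, which your dose already answers. The design should turn instead on the unequal reach of your tools: the drug affects several related kinases, while the plasmid represents one. If such kinases each look after different outputs, a single add-back reveals only its own share, making the family seem less important than it is.

Your plasmid may well protect the stemness pattern and miss survivin, tempting you to draw an arrow that bypasses JNK. Yet that arrow probably belongs under JNK2. The support for this is limited, so establish the assignments in your own line.

Build the experiment around the possibility that the isoforms divide the outputs. First give two distinct JNK inhibitors without steroid, to see which effects the family can account for. Then knock down the glucocorticoid receptor and MKP-1, each in turn, during treatment. A weaker response places an output below them, although MKP-1 also reaches ERK and p38.

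Next deplete each JNK separately, confirm that the other is spared, and blot all three proteins side by side. I would expect Sox2 and E-cadherin to follow JNK1, and survivin to follow JNK2. Use a double knockdown if the singles do nothing. Finish by expressing each implicated isoform in active form during treatment. Draw a separate pathway only for an output that ignores verified family-wide inhibition or resists restoration of both isoforms.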